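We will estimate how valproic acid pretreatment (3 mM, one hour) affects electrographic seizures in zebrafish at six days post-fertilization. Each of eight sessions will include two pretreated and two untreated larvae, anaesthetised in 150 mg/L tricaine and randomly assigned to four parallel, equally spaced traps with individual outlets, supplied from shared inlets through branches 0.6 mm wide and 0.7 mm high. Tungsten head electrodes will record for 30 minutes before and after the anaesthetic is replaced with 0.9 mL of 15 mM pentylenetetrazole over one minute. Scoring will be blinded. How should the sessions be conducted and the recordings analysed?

Tricaine suppresses neural activity by blocking sodium channels, while pentylenetetrazole reduces GABA-A inhibition. After the exchange, discharges should therefore emerge over several minutes as the anaesthetic leaves the larva and the convulsant enters.

Parallel branches may not divide flow exactly equally, but the exchange has a wide margin. Each branch holds about 4.2 µL per centimetre and receives about 225 µL, or roughly 25 volume changes for an illustrative 2 cm length. Even a branch receiving half its share would be flushed many times within the minute. All larvae will thus reach essentially the same bath concentration, with arrival times differing by seconds in a 30-minute recording, and random assignment prevents those differences from systematically favouring either group. The four traps can be treated as equivalent.

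In each session, we will pretreat two larvae for one hour, handle the two controls identically in drug-free medium, and load them into their assigned traps. We will record the 30-minute baseline, perform the exchange and record for another 30 minutes, taking the start of infusion as time zero and excluding the infusion minute from scoring.

The blinded scorer will identify seizures using predefined waveform, duration and baseline-relative amplitude criteria. Total time in seizure will be the primary outcome, with event count, mean event duration and latency as secondary outcomes. Larvae without seizures will contribute zero counts and seizure time, and their latencies will be censored at 30 minutes.

The larva is the experimental unit, giving 16 per group. We will compare groups with session as a blocking factor, using a count model for events and survival analysis for latency, and report effects with 95% confidence intervals. Less time in seizure in pretreated larvae, supported by fewer events or later onset, will be read as an anticonvulsant effect of valproic acid.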